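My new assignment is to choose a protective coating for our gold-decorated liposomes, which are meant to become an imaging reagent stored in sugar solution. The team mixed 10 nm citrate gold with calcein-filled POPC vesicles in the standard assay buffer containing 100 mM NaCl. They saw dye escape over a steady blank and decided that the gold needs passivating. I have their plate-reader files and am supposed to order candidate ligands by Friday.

I should repeat the assay in sucrose before ordering anything. Citrate gold can make phosphocholine vesicles leak in NaCl while binding to them with negligible leakage in low salt. A steady blank only clears salt acting alone. We may be about to fix a storage problem that exists only in our assay buffer, and a coating could weaken the attachment we want.

Here is what I need to do.

1. I'll load one vesicle batch with 50 mM calcein in 3 mM citrate and remove free dye on a size-exclusion column run in buffered sucrose.
2. I'll prepare sucrose and NaCl media with the same buffer and pH, each matched to the measured osmolarity of the loading solution. Borrowing a 500 mM sucrose recipe would give over twice the osmolarity of our saline.
3. I'll follow fluorescence over time in both media, with and without gold, holding the particle-to-lipid ratio constant. This comparison drives the decision.
4. I'll repeat without either osmolyte, including an osmotic leakage blank, to see whether sucrose is itself protective.
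5. I'll lyse with Triton and convert to percentage release as 100 × (F − Fblank)/(FTriton − Fblank), taking the blank from the same medium. Mixing gold with free calcein will reveal any quenching.
6. I'll examine attachment and aggregation in each medium by electron microscopy, light scattering and the plasmon peak, because retained dye says nothing about whether the liposomes are decorated.

If gold releases dye in both media, added salt is not required and the coating search is justified. If it does so only in NaCl, uncoated citrate gold remains a candidate for longer storage tests. The saline result would still matter if the reagent must stay sealed in physiological fluid. Any new coating or protein-containing medium would need its own test, since I can't extend the behaviour of citrate gold in simple buffers to either.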